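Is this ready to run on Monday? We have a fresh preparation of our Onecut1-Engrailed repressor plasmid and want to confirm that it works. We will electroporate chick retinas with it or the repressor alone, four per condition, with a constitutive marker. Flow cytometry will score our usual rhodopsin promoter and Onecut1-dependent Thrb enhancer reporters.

Judging a broad perturbation by a rising readout can be risky, since many readouts may drift upward together. This fusion can lift unrelated enhancers two- to fourfold. A new candidate showing a small rise would therefore need comparing with an enhancer from another cell type before anyone called it specific.

Your reporters, though, are the established pair for checking Onecut1 blockade, and they respond in opposite directions. Rhodopsin rises by tens of times or more, while Thrb falls. A modest general increase cannot produce that pattern.

The plan is ready as written. Gate on the marker, and compare each reporter's percentage of positive cells between the two effectors. Accept the preparation if rhodopsin climbs steeply and Thrb drops. Do not require an exact match to earlier rhodopsin fold changes, because its low baseline makes them variable.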